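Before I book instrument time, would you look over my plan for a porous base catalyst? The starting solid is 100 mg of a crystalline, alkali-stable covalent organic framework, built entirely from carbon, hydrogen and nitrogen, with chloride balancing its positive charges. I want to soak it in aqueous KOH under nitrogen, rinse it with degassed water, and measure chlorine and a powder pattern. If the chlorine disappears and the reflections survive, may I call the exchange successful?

Chlorine analysis tells you that chloride has left, and framework reflections tell you that ordered framework remains, but neither excludes a metal hydroxide forming alongside it. That gap matters for Co2Cl2(bbta), where aqueous KOH can leave significant Co(OH)2. The observation depends on a little powder diffraction evidence and is not consistent between labs, so people making that material use aqueous ammonia and check their own product for the extra phase.

Your framework contains only carbon, hydrogen and nitrogen. There is no metal for hydroxide to strip from a linker, and no leftover or defect-derived cobalt for it to precipitate. Both proposed routes to the impurity are therefore closed. The potassium chloride produced by your exchange is soluble and leaves in the rinses, along with the excess KOH.

Go ahead with the KOH soak and the water rinses as you describe them, and book the two measurements. Take the loss of chlorine with retained reflections as a successful exchange, and move on to your catalytic tests.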